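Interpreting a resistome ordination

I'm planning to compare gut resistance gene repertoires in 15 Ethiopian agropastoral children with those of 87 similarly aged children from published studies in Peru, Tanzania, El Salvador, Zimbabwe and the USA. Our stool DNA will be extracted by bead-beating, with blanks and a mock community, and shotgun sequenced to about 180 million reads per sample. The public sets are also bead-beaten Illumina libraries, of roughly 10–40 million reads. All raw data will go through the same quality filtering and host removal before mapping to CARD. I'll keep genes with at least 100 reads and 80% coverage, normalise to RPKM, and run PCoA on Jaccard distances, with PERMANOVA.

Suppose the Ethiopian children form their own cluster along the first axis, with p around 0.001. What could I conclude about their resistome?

I picture a rare resistance gene travelling through this workflow. It is released by bead-beating, fragmented and given adapters in much the same way in every study. Storage or extraction differences might shift its abundance, but its fate diverges most sharply on the flow cell, where it gets 4.5 to 18 times as many chances to be read if it came from an Ethiopian child.

Suppose it contributes one read per million in every child. It collects about 180 reads in the Ethiopian libraries and is scored present, but only 10 to 40 elsewhere and is scored absent. The 80% coverage rule pushes the same way. RPKM cannot rescue a gene already discarded, and Jaccard sees only presence or absence.

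Would enough genes share that fate to matter? The cutoff is about 0.6 reads per million in the new samples and 2.5 to 10 in the public ones. Resistomes have a long tail of rare genes, so I expect many in that window. All 15 children would share extra detections, enough to create a first-axis cluster and a PERMANOVA p of 0.001 without any biological difference.

I therefore couldn't conclude that their resistome is distinctive, because depth alone would probably separate them. I would subsample every library to a common depth, around 10 million filtered non-host reads, before mapping and thresholding, then repeat the ordination and check dispersion. Separation that survives, particularly in abundant genes, would support a real difference, although population would still be confounded with study.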